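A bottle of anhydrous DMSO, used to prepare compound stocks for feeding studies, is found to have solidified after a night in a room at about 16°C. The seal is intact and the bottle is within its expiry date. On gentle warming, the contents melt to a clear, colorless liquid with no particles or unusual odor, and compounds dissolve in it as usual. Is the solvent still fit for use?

Yes, it's fine to use. Pure DMSO freezes at about 18.5°C, so solidifying in a 16°C room is expected, and freezing and thawing don't degrade it. If anything, this is reassuring, because absorbed water lowers the freezing point and a badly wet bottle would have stayed liquid.

Make sure the whole bottle has melted, swirl it, and let it reach room temperature before opening. Recap it promptly, since DMSO draws moisture from the air. To avoid the wait next time, store it above 20°C or keep small, tightly sealed aliquots that thaw quickly.

If any compound stocks froze in the same room, warm and vortex them and check that no crystals remain before dosing food.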